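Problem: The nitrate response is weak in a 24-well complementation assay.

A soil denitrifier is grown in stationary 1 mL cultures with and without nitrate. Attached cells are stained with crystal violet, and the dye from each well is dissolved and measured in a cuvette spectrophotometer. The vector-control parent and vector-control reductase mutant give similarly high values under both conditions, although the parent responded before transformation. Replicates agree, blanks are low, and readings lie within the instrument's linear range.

Likely cause: The cuvette receives dye from both the collar at the air–liquid boundary and the oxygen-starved floor. Nitrate may stimulate only the floor, and an empty vector can enlarge the collar enough to conceal a twofold response. Bigger wells and a different reader do not separate them. The reason for this vector effect and its prevalence are unknown, so verify it in your strain.

Remedy: The first two steps matter most.

1. Include plasmid-free parent and mutant alongside the vector controls and complemented strain, all with and without nitrate. They test the gene free of plasmid and selection effects.
2. Image the stained, dry wells from below and obliquely from the side. Rate collar and floor individually. Keep the single extraction if collars are slight and uniform.
3. Otherwise, add just enough 30% acetic acid to cover the floor, trying 300 µL first. Avoid the walls and stay well below the collar. Leave covered and motionless for 15 minutes, then remove it all into an equal volume of solvent.
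4. Submerge the collar in fresh solvent, trying 1.25 mL, for 15 minutes.
5. Measure both extracts at 590 nm in low-volume cuvettes of the same path length, with blanks taken through the same steps. Multiply each blank-corrected absorbance by its dilution factor and extraction volume.
6. Compare the strains' nitrate responses for floor, collar and their sum, having picked the deciding measure in advance.

Verification: Both the regional extraction and these volumes are untested starting points. Confirm that the first soak strips the floor without eroding the collar, and that the two amounts together match companion wells extracted in one go. Failing that, quantify floor images. Check the complemented strain by nitrite production as well. Do not report an absent response from totals alone while collars remain heavy.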